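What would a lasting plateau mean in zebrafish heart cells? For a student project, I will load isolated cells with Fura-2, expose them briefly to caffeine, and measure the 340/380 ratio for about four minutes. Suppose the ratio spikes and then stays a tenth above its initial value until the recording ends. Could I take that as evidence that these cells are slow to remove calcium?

Record four minutes with no caffeine, under the same illumination, before interpreting that plateau. Look at the individual wavelengths and their ratio, with background subtracted and without.

The reason is that a ratio can creep when its two signals decline at different speeds. This happens in Fura-2 recordings of cultured rat oviduct ciliated cells, though you will have to find out whether it happens in your fish cells. Measured against a fixed starting value, an upward creep would look just like incomplete recovery.

If the background-subtracted control is essentially level, your plateau supports a lasting calcium elevation. If it drifts enough to matter, start by trying an exponential, D(t) = a·exp(−bt), allowing negative b for a rise. Fit the whole-field ratio using only pre-caffeine frames, spanning 10 seconds or more. Including the plateau could erase a real response. Then fit the equivalent stretch of the control. Only if that predicts the control's remaining minutes should you multiply your traces by D(0)/D(t). Pursue slow removal if the plateau survives while nonresponding cells stay flat.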